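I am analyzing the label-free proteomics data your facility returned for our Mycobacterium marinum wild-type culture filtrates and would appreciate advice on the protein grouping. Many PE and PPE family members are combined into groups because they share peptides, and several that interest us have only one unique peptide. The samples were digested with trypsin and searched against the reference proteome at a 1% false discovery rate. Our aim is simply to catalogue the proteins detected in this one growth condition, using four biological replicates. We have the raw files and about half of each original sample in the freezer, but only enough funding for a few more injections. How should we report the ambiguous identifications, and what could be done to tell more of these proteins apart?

Report each ambiguous group as one identification, listing all accessions, unique peptide counts and detection across the four replicates. Call individual proteins confident with two unique peptides, and list single-peptide identifications separately with annotated spectra.

To resolve more, I would proceed in this order:

- Search the raw files again with semi-tryptic specificity, since secreted proteins are often processed. Keep 1% FDR at both peptide and protein levels.
- Digest your priority proteins in silico to see which protease gives distinguishing peptides. Chymotrypsin is a good candidate because many PE/PPE proteins have few lysines and arginines.
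- Pool part of each remaining sample, digest with that enzyme and run two injections. Pooling supports presence, but not reproducibility.
- Use any remaining injection for targeted PRM of key single peptides.

Nearly identical paralogues may remain inseparable, which is acceptable in a catalogue.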